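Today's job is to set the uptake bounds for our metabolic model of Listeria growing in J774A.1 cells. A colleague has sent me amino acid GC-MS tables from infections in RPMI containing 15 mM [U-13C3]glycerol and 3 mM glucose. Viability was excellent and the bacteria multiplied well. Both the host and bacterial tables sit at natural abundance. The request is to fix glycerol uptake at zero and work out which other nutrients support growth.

I cannot justify that zero. The host is blank too, so I have no evidence that the tracer ever reached the bacteria. As little as 2.5 mM glucose can erase glycerol labelling in these cultures without making them look unwell. A zero bound could force the model to credit glycerol's carbon to other nutrients.

I will leave the bound open and request a wild-type repeat. The macrophages should grow with glucose until infection, then be washed into glucose-free RPMI containing 20 mM [U-13C3]glycerol and 2 mM glutamine. Glucose must stay out until harvest, which should come at about six hours because long withdrawal harms the cells. Evidence for the glucose effect is thin, so I want a parallel tracer culture with glucose, which also provides reference viability and bacterial counts.

I will compare separate host and bacterial fractions after natural-abundance correction. Clearly higher bacterial enrichment, especially in aspartate, would support keeping the uptake reaction. It still would not fix the flux in glucose-fed cells, because withdrawal may increase glycerol use.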